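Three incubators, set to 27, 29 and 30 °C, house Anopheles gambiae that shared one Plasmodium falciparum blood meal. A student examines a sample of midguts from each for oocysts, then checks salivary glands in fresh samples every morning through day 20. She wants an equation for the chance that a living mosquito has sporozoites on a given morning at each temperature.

A positive gland requires three events. Oocysts must establish, with probability O. That infection must ultimately deliver sporozoites, with conditional probability C. A successful infection must finish by day t, with probability F(t). Multiplying gives p(t) = O × C × F(t).

Eventually F reaches one, so C equals the gland plateau divided by O. Compute this separately for every incubator. Omitting C assumes that heat spares established infections, yet conversion slides from nearly complete at 27 °C to around 15% at 30 °C in this laboratory pairing. No adjustment to development speed can reproduce that lowered ceiling.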